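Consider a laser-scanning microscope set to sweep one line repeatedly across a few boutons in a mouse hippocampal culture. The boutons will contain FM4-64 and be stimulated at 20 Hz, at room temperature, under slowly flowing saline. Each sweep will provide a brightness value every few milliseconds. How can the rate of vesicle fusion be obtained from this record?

The telling detail is that only saline removes the dye, which stays fluorescent while membrane-bound. Let V be vesicular dye and S be released dye still present. In a simple model with fusion rate k and clearance rate c,

dV/dt = −kV and dS/dt = kV − cS.

The measured signal is F = V + S, so dF/dt = −cS. This approximates −kF only when c greatly exceeds k. Faster scanning cannot ensure that.

Such lingering probably explains why the scavenger Captisol speeds FM4-64 destaining in these cultures. The effect is known only qualitatively and labs diverge on it, so test it by varying c.

Interleave FM4-64 (loaded at 15 μM) and readily departing FM2-10 (100 μM, its own filters), with and without 1 mM Captisol throughout wash and destaining. Compare −(dF/dt)/F.

If FM2-10 leads even with scavenger, raise c further. If both accelerate, k may have changed, so check with pHluorin. If all agree, omit Captisol. If FM4-64 alone rises to match FM2-10, always estimate k with Captisol flowing.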